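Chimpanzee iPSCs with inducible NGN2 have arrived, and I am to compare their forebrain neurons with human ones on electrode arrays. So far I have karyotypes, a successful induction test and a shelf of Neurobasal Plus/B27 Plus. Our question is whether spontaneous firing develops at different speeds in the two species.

Those bottles must wait. Plating directly into Plus can turn young neurons posterior without silencing them, and I could mistake a regional difference for a species difference. Both species will get six days of BMP, MEK and WNT inhibition, followed by two of doxycycline. I will then replate into plain Neurobasal with retinoid-free B27, changing to Plus after one week, when identity is less easily shifted. This timing comes from human cells, so I will compare FOXG1, TBR1 and HOXA1 in chimpanzee wells receiving Plus early, late or never.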